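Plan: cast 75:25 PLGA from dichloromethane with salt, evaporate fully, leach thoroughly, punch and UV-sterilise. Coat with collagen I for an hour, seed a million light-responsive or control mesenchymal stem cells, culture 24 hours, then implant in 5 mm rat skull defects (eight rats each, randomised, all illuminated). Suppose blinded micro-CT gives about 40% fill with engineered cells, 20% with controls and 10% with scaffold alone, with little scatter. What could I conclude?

If this result later proved misleading, I would look first at the scaffold, because every group receives it and none would reveal harm common to all three. Could it be poisoning the cells? Dichloromethane is toxic, but it is very volatile, and a porous scaffold that has been fully evaporated and thoroughly leached should retain little solvent or salt. Acid from degradation is another route, but 75:25 PLGA breaks down over months. It would release very little during 24 hours of culture, and a thin, porous disc allows later products to diffuse away.

For toxicity to create the difference, it would have to harm the control cells much more than the engineered ones on identical material. I see no reason to expect that. Shared toxicity would more likely shrink the benefit of both, and the control cells already double the fill over scaffold alone.

I also wonder whether the scan could be counting something other than new mineralised tissue. PLGA and a thin collagen coat are essentially radiolucent at bone thresholds, so they can't supply a 20-point difference. Illumination might itself affect healing, but all the rats receive it, so a general light effect can't explain the ranking either. What that design leaves open is whether the engineered cells need the light, since leaky expression could also promote repair.

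I would conclude that, on this scaffold and under illumination, the engineered cells produce about twice the bone fill of control cells and four times that of scaffold alone. That is a real improvement in partial repair, and scaffold toxicity gives me no good reason to doubt it. I would need an unlit engineered-cell group only to make the further claim that light controls the benefit.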